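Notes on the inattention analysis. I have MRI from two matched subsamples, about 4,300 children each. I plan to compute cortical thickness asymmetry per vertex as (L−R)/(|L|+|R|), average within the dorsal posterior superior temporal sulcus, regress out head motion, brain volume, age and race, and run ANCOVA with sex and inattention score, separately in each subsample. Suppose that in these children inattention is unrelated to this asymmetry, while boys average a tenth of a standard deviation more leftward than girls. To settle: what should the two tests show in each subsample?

The index is bounded, but could it be non-normal enough to distort the p-values? Left and right thickness are similar and well above zero, so values cluster near zero, far from ±1. With 4,300 children, the coefficient estimates will be close to normal even with skewed residuals, so ANCOVA is fine.

With balanced sexes, the standard error is about 0.03 SD. An adjusted difference of 0.1 SD gives roughly 90% power per subsample, or 80% for detection in both.

Each subsample should therefore show boys slightly more leftward (t roughly 3.3, p around 0.001, about 0.25% of variance) and an inattention slope near zero, nonsignificant 95% of the time.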